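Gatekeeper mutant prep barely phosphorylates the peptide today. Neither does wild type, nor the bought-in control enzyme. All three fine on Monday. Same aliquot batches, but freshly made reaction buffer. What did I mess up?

My bet is that the magnesium got left out. With three enzymes failing together, the new buffer is the obvious suspect, and your proteins are probably fine.

Next likeliest is a wrong stock or dilution, particularly EDTA in place of EGTA or far too much chelator. Then comes pH, since unadjusted HEPES or Tris can be well outside the working range. If ATP, DTT or BSA go into your buffer, check those too, because missing ATP kills the signal and dilute enzymes can fade without the other two.

Spot some buffer on pH paper, expecting about 7.5, then run just the control enzyme in today's buffer, today's plus 10 mM magnesium chloride, today's plus fresh ATP, and a carefully remade batch. Include a no-enzyme blank and Monday's buffer if any survives. A spike that restores activity names the culprit. If only the remade or old buffer works, bin today's and carry on. If everything fails, try fresh ATP and peptide in the remade buffer, and test the detection step with phosphopeptide or ADP, whichever your assay reads.

Make fresh enzyme dilutions for the rerun, since anything that sat in the bad buffer may not recover.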